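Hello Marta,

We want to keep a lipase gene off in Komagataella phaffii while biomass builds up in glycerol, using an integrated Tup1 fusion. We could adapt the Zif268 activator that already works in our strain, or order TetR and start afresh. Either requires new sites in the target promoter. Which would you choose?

Hello,

Your first option gives a short-site binder the power to silence. Short sites recur by chance, and a host that shrugs off stray activation may be halted by stray repression. Your genome should hold dozens of nine-base matches for Zif268, so you risk losing the very growth that the switch is meant to protect.

I'd choose TetR, with its 19-base operator. In S. cerevisiae, Zif268 activators are tolerated, but even moderately expressed fusions to Tup1 or the Sin3 C-terminus can yield nothing pickable, probably for that reason. TetR versions repress and grow normally. Whether your species behaves likewise needs checking. Make TetR–Tup1 with a nuclear localisation signal in the linker, and start with four tet operators. Before booking a fermenter, compare growth and lipase output with a strain that has the modified promoter but no repressor.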